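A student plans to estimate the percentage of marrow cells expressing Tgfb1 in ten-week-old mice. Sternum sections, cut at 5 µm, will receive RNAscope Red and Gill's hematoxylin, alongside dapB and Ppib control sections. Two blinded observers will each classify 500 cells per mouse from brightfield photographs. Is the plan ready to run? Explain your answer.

Model answer: A percentage assumes that a positive would be recognised wherever it occurred, yet these objects differ greatly in how well they show a mark. Where a faint mark lies on a dark ground, every observer tends to miss it, so agreement gives no protection.

Here the dark ground is the crowded nuclei of small marrow cells. Large, strongly labelled megakaryocytes will be counted, many smaller positives will not, and the percentage will come out too low.

The plan needs a second image of each field, because hematoxylin-stained marrow conceals red dots in brightfield. The red product fluoresces, so the student should photograph it through a TRITC/Cy3 filter before classifying any cell as negative. Cells should be outlined in brightfield and their dots counted on the fluorescence overlay, with thresholds that pass, for example, fewer than 1% of identically imaged dapB cells.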